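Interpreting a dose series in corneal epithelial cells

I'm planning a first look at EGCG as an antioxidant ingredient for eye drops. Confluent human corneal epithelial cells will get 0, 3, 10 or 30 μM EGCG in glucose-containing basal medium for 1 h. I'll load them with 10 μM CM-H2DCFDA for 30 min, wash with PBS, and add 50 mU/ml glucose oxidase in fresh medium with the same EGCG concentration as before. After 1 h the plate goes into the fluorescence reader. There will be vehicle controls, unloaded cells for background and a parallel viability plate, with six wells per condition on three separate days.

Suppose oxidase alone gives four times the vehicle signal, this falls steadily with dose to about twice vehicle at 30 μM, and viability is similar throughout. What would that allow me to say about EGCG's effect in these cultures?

If I follow one cell through this, it first spends an hour with EGCG, some of which oxidises in the medium and releases a little peroxide. It then takes up and traps the dye, loses loosely held EGCG in the wash, and meets fresh EGCG alongside the oxidase. Peroxide keeps arriving for the next hour, so the cell is still under stress when read, and its fluorescence records accumulated dye oxidation. Similar viability argues against the signal falling because cells have died.

Could EGCG simply be dimming the dye? It would have to remove about half the fluorescence. EGCG absorbs in the ultraviolet, far from the dye's roughly 495 nm excitation and 525 nm emission, and its brown oxidation products should absorb little at 30 μM. Collisional quenching generally needs millimolar concentrations, so I consider this explanation unlikely.

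I also wonder where the protection happens, since EGCG surrounds both cell and enzyme during the challenge. It could intercept radicals, bind the iron that promotes dye oxidation, or lessen the peroxide reaching the cell. Any of these could contribute appreciably, which leaves the mechanism open but still means less oxidation inside the cell.

I would conclude that EGCG dose-dependently reduces glucose oxidase-induced oxidative signal in these cultures, removing about two thirds of the rise above vehicle at 30 μM without detectable loss of viability. That is a sound first indication of antioxidant activity with EGCG present, though it doesn't establish strengthened cellular defences or protection that lasts after a drop washes away.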